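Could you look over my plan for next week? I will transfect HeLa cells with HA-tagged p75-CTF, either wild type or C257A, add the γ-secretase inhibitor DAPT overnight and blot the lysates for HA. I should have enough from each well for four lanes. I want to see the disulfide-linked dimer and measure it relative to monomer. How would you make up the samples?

Most people would first leave out all reductant to protect the disulfide. With p75-CTF in cell lysates, that can give a heavy smear and very little monomer, making the ratio hard to interpret. Adding 1% β-mercaptoethanol to the sample buffer appears to clean up the lane while keeping dimer.

Spend two lanes of your DAPT-treated wild-type lysate on this before preparing the rest. Make equal aliquots at 0% and 1% final β-mercaptoethanol, heat them together, and load them far apart on one gel, since the reductant spreads sideways.

If the 0% lane is clean, stay with it. If it smears, look for a clearer 1% lane whose dimer, near 50 kDa, is just as strong. That tells you the buffer is usable, although it doesn't prove that all the dimer survived, so treat your ratios as relative.

With that result in hand, prepare wild type and C257A identically at 1%, note the final concentration, and measure the dimer band that the mutant lacks.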